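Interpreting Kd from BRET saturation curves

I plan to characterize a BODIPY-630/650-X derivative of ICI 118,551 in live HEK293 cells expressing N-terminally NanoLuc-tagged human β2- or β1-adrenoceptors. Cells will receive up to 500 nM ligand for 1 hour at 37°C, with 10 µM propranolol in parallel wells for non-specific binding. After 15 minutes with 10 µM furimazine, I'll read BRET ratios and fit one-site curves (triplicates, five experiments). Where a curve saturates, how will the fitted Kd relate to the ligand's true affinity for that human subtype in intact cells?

The fitted Kd should be a good estimate of the ligand's affinity for that subtype in intact cells at 37°C. Once the propranolol-insensitive signal is subtracted, BRET is proportional to receptor occupancy, so the half-maximal concentration gives Kd. Donor-acceptor distance and orientation set the plateau's height without moving its midpoint, and an hour or more at 37°C is ordinarily enough to approach equilibrium.

Could NanoLuc itself change the affinity? It would have to obstruct or reshape the binding site. In β-adrenoceptors, that pocket lies within the transmembrane bundle, whereas the small, 19 kDa luciferase sits at the end of a flexible N-terminus, roughly 30 to 60 residues long, that forms no part of it. A substantial shift is therefore unlikely at either subtype, as is a distortion of the selectivity between them.

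Fit each experiment separately and report mean pKd with its SEM across the five. Where both subtypes saturate, Kd(β1) divided by Kd(β2) gives the ligand's fold selectivity for β2.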